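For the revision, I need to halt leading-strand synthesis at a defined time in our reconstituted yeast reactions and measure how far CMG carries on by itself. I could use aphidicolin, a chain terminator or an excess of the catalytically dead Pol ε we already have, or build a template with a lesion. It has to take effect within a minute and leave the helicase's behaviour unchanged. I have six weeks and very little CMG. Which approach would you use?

I would use aphidicolin. It acts quickly and leaves Pol ε in place on CMG. Dead Pol ε depends on exchange that may take minutes, chain terminators are poorly incorporated and can be proofread, and a lesion sets a position rather than a time.

Titrate 50 to 300 µM on primed DNA without CMG, keeping dCTP low because it competes. Then confirm arrest in one complete reaction, sampling at 15, 30, 60 and 300 seconds against matched DMSO. If synthesis creeps on, lower dCTP further, keeping the lesion as your fallback.

Nascent strands will no longer report CMG position, so measure unwinding directly, for example by loss of restriction sites downstream, with ample RPA. Include a CMG-only unwinding control with the drug, because uncoupling itself slows the helicase and reviewers will want those effects separated.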